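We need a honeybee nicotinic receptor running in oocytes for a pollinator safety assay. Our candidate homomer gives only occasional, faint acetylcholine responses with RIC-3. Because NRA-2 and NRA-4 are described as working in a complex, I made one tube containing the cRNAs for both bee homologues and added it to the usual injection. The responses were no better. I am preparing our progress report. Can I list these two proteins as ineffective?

Both cRNAs came from one tube, so neither protein has been tested without the other. Even supposed partners can each improve expression yet give almost nothing together. That is known mainly from one worm receptor, so find out whether yours behaves similarly before reporting. Compare receptor plus RIC-3 with the same mix containing NRA-2, NRA-4 or both, balancing total RNA with an unrelated cRNA. Measure 12 to 15 oocytes per condition on shared days, including day three, and confirm with another frog's oocytes. Use the pair only if it outperforms the better single helper.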